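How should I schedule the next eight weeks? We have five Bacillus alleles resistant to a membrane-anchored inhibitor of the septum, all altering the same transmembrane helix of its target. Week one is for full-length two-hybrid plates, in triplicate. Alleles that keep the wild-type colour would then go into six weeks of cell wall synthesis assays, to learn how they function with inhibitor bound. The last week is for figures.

Most of this calendar hangs on one sorting step, done outside the cell that we care about. A weak proxy for binding can miss even a near-total failure to reach the site of action. The reason is unknown, as is how often it happens, and replicates would merely repeat the miss. If our plates behave that way, recruitment mutants will land in the "still binds" pile, and I'll spend six weeks explaining tolerance of something that is absent from the septum.

A helix mutant can keep its full-length colour and still lose recruitment, so microscopy must do the sorting. I'll give weeks one to three to native-locus strains carrying fluorescent inhibitor and a separate ring marker, scoring occupied rings, blotting for comparable intact fusion, and measuring lengths without inhibitor. Weeks four to six go to finding a stable fragment sufficient for localization and, if I get one, retesting binding with it alongside the whole inhibitor. I'll book synthesis assays afterwards, for alleles that still recruit or make short cells.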